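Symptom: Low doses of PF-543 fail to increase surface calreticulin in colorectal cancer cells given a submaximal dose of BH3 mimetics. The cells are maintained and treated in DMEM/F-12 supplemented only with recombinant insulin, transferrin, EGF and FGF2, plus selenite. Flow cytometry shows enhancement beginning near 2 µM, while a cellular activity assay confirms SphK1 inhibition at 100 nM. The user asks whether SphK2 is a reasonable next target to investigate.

The usual approach is to match the effective dose to the isoform engaged at that dose, which can mislead when the medium supplies sphingosine-1-phosphate (S1P). Ordinary serum contains this kinase product and may hide the effect of blocking SphK1. Although that explanation is unproven, serum-fed cultures should be tested in delipidated FBS, where 100 nM PF-543 can be enough.

These cells, however, are grown and treated without serum or any other added source of S1P. There is nothing for delipidation to remove, and the dose curve can be read normally.

SphK1 is inhibited at 100 nM without enhancing the response, so its inhibition alone appears insufficient here. Onset near 2 µM fits SphK2 engagement, at roughly 1.25–2.5 µM, although an off-target action remains possible.

Proceed in the current medium. Knock down SphK2 and measure stimulated calreticulin against control cells, with and without 100 nM PF-543. This tests whether losing SphK2 is enough or both enzymes must be blocked. Micromolar ABC294640 cannot settle that question because it also acts on SphK1.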